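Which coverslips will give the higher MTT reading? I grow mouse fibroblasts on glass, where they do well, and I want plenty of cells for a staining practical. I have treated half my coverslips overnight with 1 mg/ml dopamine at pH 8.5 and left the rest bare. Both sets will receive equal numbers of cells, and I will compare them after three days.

Best answer: The bare ones will probably read higher. Polydopamine improves attachment, so it should lead for roughly 12 hours, but cells touching it divide more slowly and fall behind over 24–72 hours. Each cell stays about as active, and there are simply fewer. Free polydopamine can be harmless while the film still does this.

Findings vary between labs, so check yours. Compare coated with bare at 6, 24, 48 and 72 hours, and divide blank-corrected MTT signal by cell number estimated from DNA. An unchanged ratio means the shortfall lies in cell number.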